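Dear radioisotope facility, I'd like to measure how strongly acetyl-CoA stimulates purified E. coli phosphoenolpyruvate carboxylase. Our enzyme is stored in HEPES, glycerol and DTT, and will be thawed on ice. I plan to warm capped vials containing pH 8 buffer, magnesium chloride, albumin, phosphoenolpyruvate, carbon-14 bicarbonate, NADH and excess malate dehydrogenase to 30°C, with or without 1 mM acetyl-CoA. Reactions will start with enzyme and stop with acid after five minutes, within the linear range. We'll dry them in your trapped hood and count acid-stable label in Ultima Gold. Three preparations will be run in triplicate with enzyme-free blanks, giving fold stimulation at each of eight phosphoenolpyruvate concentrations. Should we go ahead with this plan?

A fold stimulation is trustworthy here if a fixed carbon atom is recovered and counted equally well with and without acetyl-CoA. The obvious threat is oxaloacetate, which can lose its label during acidification and drying. Excess malate dehydrogenase with NADH converts it promptly to stable malate, so recovery should hold at both rates. Any trace citrate synthase would divert oxaloacetate only in the acetyl-CoA vials, but citrate is also acid-stable and retains the label, leaving the count unchanged.

The activated reactions will consume substrate faster and accumulate more malate, which inhibits this enzyme. Either could compress the ratio, particularly at low phosphoenolpyruvate. However, both would bend the time course, and you state that five minutes lies within the linear range. DTT can react with acetyl-CoA, but carryover from the enzyme stock should remove little of a 1 mM pool in that time. Glycerol can influence the enzyme's activity, but it is diluted on addition and forms part of the same defined conditions in both arms.

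Unlabelled bicarbonate from the air and loss of labelled carbon dioxide to the headspace should be similar in capped vials at the same pH and temperature. Acetyl-CoA at this concentration is unlikely to add appreciable quenching or change how the dried residue dissolves for counting. Residual bicarbonate and nonvolatile impurities in the isotope would add background that does not divide out of a ratio, but your enzyme-free blanks allow you to subtract it. Finally, stimulation should vary with phosphoenolpyruvate because acetyl-CoA raises the apparent substrate affinity, and reporting all eight concentrations captures that behaviour.

I would go ahead as planned. I am fairly confident that the risk of materially biased stimulation values is low, because the coupling reaction, linear timing and blanks cover the plausible sources of distortion.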